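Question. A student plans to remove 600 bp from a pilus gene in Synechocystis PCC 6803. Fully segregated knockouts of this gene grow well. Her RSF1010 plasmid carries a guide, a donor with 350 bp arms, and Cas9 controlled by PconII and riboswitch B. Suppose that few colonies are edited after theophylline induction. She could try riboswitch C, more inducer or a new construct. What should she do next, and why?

Model answer. Essentiality, the usual suspect when a deletion won't segregate, is excluded because the knockouts grow well.

The important feature is that one control system must meet two opposing demands. It has to be nearly silent at first and powerful later. A design that favours silence can fail the second demand, and low output doesn't even guarantee low background, since these are separate properties.

Here Cas9 must spare new transformants and then cut some twenty chromosome copies. PconII probably makes too little for the second task, so poor editing would make an accessible locus look difficult. Riboswitch C is no escape, because it happens to be both weak and leaky. Nor is extra theophylline a dependable fix, as it can cost survival without improving editing.

She should build a new construct that pairs a strong promoter with a tight switch. The order is Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. She should copy the leader as well as the promoter, because their separate contributions are unknown. After selecting without inducer, she should plate dilutions with and without 0.25 mM theophylline, and judge the design by the fraction surviving multiplied by the fraction of survivors edited. Including PnrsB driving LVA-tagged MazF lets her cure the finished strain on nickel, where 25–75% of colonies should lose the plasmid.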